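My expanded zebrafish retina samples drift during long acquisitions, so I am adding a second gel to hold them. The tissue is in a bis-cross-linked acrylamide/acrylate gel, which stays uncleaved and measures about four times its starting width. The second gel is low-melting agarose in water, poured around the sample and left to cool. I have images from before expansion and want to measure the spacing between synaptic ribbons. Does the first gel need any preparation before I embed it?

It needs only the usual equilibration in water. A bis gel does retain unreacted vinyl groups, and those matter when another acrylamide gel is polymerized inside it, because growing chains can bond the networks together. For that kind of iterative expansion, you would first consume the groups with ammonium persulfate and TEMED in water without monomer. Your second gel is agarose, which sets by physical association on cooling. It involves no radical polymerization, so go ahead with ordinary mounting.

1. Change the water until the sample's size is stable.
2. Melt the agarose in pure water, since salt would shrink the sample, and cool it until it is just above setting temperature.
3. Position the sample, remove excess water, and pour the agarose around it, keeping the imaging face clear.
4. Let it set, keep it hydrated, and check for drift with a short time series.
5. Register the mounted sample to your original images, then divide ribbon spacings by the resulting expansion factor. Measuring after mounting accounts for any size change during embedding.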